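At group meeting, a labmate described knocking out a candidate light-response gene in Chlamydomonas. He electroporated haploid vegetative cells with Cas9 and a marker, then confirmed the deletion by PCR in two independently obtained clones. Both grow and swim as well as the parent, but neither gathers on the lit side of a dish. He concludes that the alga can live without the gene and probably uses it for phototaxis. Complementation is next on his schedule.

The edited cells carry just one set of chromosomes, and that decides this review. Had they been heterozygous diploids, both clones might have survived only after losing one homolog's variants over a long region, which would confound viability and behavior alike. These cells have no second homolog, so there is no reason to map allele fractions against the parent. His reading is sound for the growth conditions he used. Suppressors and extra chromosomes remain possible, as with any knockout, and he should go on to complementation as planned.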